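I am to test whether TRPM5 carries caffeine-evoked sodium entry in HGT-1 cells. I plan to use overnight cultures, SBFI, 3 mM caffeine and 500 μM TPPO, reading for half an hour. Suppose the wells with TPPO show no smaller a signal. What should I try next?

I would be judging a channel by subtracting one drug's result, which charges all of that drug's effects to its target. In dendrites, blocking N-type calcium channels can actually increase calcium, because a coupled potassium channel opens less and the spike widens. My dye likewise pools several routes, so extra sodium from elsewhere could make me discard TRPM5 wrongly.

Indeed, this TPPO dose alone lifts the HGT-1 signal about as far as caffeine, perhaps through other channels. Together they roughly double it, even though most of caffeine's effect disappears with TRPM5 knockdown. Swapping drugs won't rescue me, since nicotine depresses the baseline and 9-phenanthrol, for TRPM4, overlaps SBFI. I should start with knockdown instead, silencing each channel separately, checking by qPCR, and comparing caffeine-over-vehicle responses against mock and non-targeting controls.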